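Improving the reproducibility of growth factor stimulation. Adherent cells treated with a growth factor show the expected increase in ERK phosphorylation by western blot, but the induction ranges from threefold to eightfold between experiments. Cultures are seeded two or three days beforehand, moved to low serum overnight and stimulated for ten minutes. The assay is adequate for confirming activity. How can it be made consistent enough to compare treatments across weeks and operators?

Start by dropping fold induction over untreated cells as your main readout. Basal phospho-ERK is faint and close to background, so a shift from 12% to 33% of the stimulated signal produces your whole range. Include a saturating reference stimulation in every experiment and express each treatment's phospho-ERK to total ERK ratio as a percentage of it.

Reanalyzing your existing blots this way is a useful first check, but the quickest decisive test is to run saved lysates from high and low experiments on one gel. If the difference disappears, the blotting is responsible. If only the basal lanes differ, look at culture and handling, and if the stimulated lanes differ, look at ligand and timing.

I would then fix the following, in this order:

- Seed a counted number of cells at one fixed interval, such as 48 hours, aiming for 70 to 80% confluence within a narrow passage range. Density affects both basal and stimulated signaling.
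- Standardize starvation, for example one rinse followed by 16 hours in 0.1% serum from a single lot. If basal signal stays high, try a final two to four hours without serum.
- Add ligand as a small, warm concentrate, with matching vehicle additions, because medium changes can activate ERK. Use single-use aliquots containing 0.1% BSA.
- Run one time course at 2, 5, 10, 15 and 30 minutes, plus a dose curve. Choose a time where the signal changes slowly, and a dose near EC80 for testing inhibitors or EC50 for enhancers.
- Stagger additions and stop each well on time, on ice, using lysis buffer with fresh phosphatase inhibitors.
- Confirm linear detection with a lysate dilution series, preferably using two-color fluorescence, and load an aliquot of one pooled stimulated lysate on every gel.

Have two operators each run the protocol on three days. A CV of about 15 to 20% for a normalized, submaximal response is a reasonable target. If blotting remains the limit, move to a phospho-ERK ELISA or HTRF assay, which makes replicates and full dose curves much easier.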